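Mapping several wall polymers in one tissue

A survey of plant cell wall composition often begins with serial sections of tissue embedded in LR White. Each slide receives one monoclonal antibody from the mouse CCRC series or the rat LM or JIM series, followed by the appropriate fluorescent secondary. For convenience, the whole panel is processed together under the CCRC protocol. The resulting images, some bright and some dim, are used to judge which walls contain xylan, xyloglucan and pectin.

Give the rat antibodies their own buffer. CCRC protocols commonly contain 500 mM NaCl, which can make LM and JIM binding inconsistent, so dim walls may still be rich in epitope. For these antibodies, do every wash and dilute the secondary in 10 mM potassium phosphate, pH 7.2, with 100 mM NaCl. Keep CCRC slides at 500 mM. This advice rests on limited practical experience, so before blaming the secondary or tissue, label adjacent sections at both concentrations, with positive tissue and no-primary controls in each. If specific signal recovers, repeat the earlier labeling in low salt.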